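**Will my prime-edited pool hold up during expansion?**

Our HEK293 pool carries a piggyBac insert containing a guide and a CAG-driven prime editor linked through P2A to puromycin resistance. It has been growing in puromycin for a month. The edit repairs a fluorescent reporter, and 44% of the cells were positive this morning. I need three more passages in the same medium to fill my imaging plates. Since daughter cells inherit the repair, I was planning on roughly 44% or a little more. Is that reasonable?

Yes, that is a sensible forecast. Repaired cells pass the change on, and the others still have an editor and guide, so the percentage should hold or climb toward a plateau.

Inheritance becomes a poor basis for prediction shortly after a transient PEI transfection without selection. Edited cells in those cultures tend to be the most heavily dosed, and delivery stress probably lets their untransfected neighbors overtake them after about 72 hours. Your pool has spent a month in puromycin. The untransfected neighbors are gone, and the survivors have long since recovered from delivery.

Size the expansion in the ordinary way, by dividing the number of positive cells you need by 0.44. For two million fluorescent cells, grow about 4.6 million in total, plus your normal allowance for handling. Treat any further editing as a bonus, since one reading cannot tell you where the plateau lies. Keep the puromycin in during expansion, and run an aliquot through the cytometer on plating day to record the actual percentage.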